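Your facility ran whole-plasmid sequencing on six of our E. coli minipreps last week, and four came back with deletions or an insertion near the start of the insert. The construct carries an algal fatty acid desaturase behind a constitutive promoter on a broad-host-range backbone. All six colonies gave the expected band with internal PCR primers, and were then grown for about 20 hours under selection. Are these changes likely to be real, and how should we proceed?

Yes, they are very likely real. Different changes clustered near the start of an insert suggest that the desaturase is harming E. coli and selecting for mutants that cannot make it. Internal PCR primers would miss these. The main exception is a single-base change in a homopolymer run, which can be a sequencing error. An identical change in several clones may instead come from the starting DNA.

To confirm, PCR from upstream of the promoter into the gene and Sanger sequence the product. An insertion of roughly 0.8 to 1.5 kb is probably an E. coli insertion sequence, which BLAST will identify.

Proceed with the other two preps, provided their promoters are intact and their reads show no mixed population. Use that DNA directly where possible. To make more, retransform, pick small colonies as well as large ones, grow at 25 to 30 °C and harvest before saturation. Freeze stocks from those same cultures and sequence each new prep.

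If mutations recur, switch to a tightly repressed inducible promoter, which is the most durable fix. A host lacking insertion sequences, such as MDS42, helps with insertions but will not prevent deletions. Check the cassette again in your final host, since the same selection can act during conjugation and afterwards.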